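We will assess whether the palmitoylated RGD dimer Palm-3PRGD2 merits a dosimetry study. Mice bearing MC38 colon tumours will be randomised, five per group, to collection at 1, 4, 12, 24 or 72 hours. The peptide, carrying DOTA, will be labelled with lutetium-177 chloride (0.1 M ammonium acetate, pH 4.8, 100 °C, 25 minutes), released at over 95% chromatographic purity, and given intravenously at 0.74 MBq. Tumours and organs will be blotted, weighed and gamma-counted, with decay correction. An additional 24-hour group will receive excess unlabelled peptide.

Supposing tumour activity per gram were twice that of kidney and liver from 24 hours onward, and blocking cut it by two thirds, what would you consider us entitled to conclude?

Let's start with what we count: lutetium-177, whatever it is attached to. Purity at injection says nothing about survival in the mouse, so could we be following free metal or fragments? To overturn our reading, they would have to supply much of the tumour signal. Lutetium-DOTA is very kinetically inert, and cyclic RGD peptides resist proteolysis well. Free lutetium also goes mainly to bone and liver, and excess peptide would not block it. Losing two thirds of the uptake therefore argues strongly against that explanation. Labelled fragments retained after receptor-mediated internalisation still irradiate the tumour, so we want to count those.

Next we consider the palmitoyl group, which binds albumin and prolongs circulation. Could we just be seeing blood and passive leakage into the tumour? That may explain some of the unblocked third, but hardly the blockable majority. Longer circulation matters more for marrow dose, which our kidney and liver ratios cannot tell us.

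So we can conclude that tumour uptake is largely saturable and consistent with RGD-binding integrins, on tumour cells or their vessels, and that retention compares favourably with kidney and liver from 24 to 72 hours. That merits a dosimetry study. We cannot yet claim twice the absorbed dose, because dose depends on the whole time-activity curve, including early organ uptake. We should integrate from injection, include blood and bone, and add a point around seven days, since the isotope's half-life is about 6.6 days.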